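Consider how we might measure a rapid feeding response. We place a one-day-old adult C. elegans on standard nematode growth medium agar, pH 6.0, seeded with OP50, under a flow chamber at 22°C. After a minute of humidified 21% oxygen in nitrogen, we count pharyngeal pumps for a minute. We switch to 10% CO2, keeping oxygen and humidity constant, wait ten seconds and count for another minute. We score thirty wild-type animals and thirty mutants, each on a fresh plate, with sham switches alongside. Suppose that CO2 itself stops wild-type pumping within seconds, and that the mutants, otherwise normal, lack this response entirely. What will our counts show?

We might wonder whether dissolved CO2 acidifies the agar enough to alter pumping independently. However, the medium contains about 25 mM phosphate buffer, and 10% CO2 yields only roughly a millimolar of acid at this pH, so we estimate a surface drop of around 0.2 units. Worms feed normally across a much wider range, so this should leave the counts unaffected. The ten-second wait allows the rapid response to develop before we resume counting.

We will therefore see wild-type pumping fall from roughly 200–300 pumps per minute to near zero in CO2, while the mutants continue at about their baseline rate, as will both strains after sham switches.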